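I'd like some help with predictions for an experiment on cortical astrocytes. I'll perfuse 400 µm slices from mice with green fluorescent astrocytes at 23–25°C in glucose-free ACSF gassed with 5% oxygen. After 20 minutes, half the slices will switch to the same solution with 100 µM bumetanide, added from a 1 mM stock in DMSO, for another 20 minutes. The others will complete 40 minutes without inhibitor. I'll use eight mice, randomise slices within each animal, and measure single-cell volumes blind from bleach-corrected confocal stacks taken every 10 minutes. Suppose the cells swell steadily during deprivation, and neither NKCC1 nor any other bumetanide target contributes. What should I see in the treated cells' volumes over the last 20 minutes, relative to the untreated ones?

If bumetanide has no relevant target, the two groups should swell together, provided the drug is the only thing that changes at 20 minutes. Here, though, reaching 100 µM from a 1 mM stock is a tenfold dilution, so the treated slices also receive 10% DMSO. That is about 1.4 M, adding roughly 1,400 mOsm to ACSF of about 300 mOsm. The gradients driving swelling during deprivation are probably only tens of mOsm.

DMSO does cross membranes, so its osmotic pull is temporary, but water moves much faster, especially in astrocytes rich in aquaporin-4. The cells should shrink as it arrives, then regain volume as it enters them. Allowing for bath exchange and diffusion through the slice at room temperature, I would roughly estimate several minutes for equilibration. Your 30-minute stack could therefore miss the deepest shrinkage and catch a partial recovery. Even after equilibration, 10% DMSO can alter membrane permeability and transport, so the cells need not rejoin the control curve.

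The solvent also raises the refractive index by roughly 0.015. That changes axial scaling by only about 1%, although altered scattering and tissue movement could shift thresholded cell boundaries further. I would regard this as secondary to the real volume disturbance.

So I would expect the treated cells to shrink abruptly after the switch and probably still lie below the untreated cells at 30 minutes, mimicking protection by bumetanide. They should then rebound, and whether they finish below, level with or above the controls needs a vehicle-only test. Make a 100 mM stock instead, giving 0.1% DMSO (about 14 mM), and switch the controls to 0.1% DMSO at the same moment. With that design, your assumption predicts overlapping curves, with both groups continuing to swell.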